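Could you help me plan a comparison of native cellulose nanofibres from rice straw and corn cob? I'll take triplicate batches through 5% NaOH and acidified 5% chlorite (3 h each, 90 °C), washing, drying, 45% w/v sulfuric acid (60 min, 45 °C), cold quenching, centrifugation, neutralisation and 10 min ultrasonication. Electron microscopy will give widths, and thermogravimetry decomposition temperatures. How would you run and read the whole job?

Suppose our triplicates agree beautifully and our conclusion is still wrong. Could we have lost native cellulose I, which neither widths nor thermogravimetry would establish? Conversion needs roughly 10% NaOH or more, and we have 5%. Our 45% w/v acid is about 36% by weight, far below the roughly 60 to 65% at which crystals swell and dissolve. Ten minutes of cooled sonication mainly separates and shortens fibrils. Conversion is therefore unlikely, and removing amorphous material should raise crystallinity.

Could our decomposition temperatures instead reflect residues? Free acid and acidic sulfate groups can lower them by tens of degrees, but sulfation should be modest at this strength, and neutralisation and thorough washing deal with most of the effect. Rice straw also brings silica, although hot alkali should remove much of it. An ash measurement will show what remains.

Finally, drying can bind fibrils into bundles and inflate widths. We can limit this with gentle, identical drying, and microscopy will reveal any coarse aggregates.

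So we can run the plan as written and expect cellulose I nanofibres from both sources. We should match milling, liquid-to-solid ratios, centrifuge fractions and sonication energy, wash to the same pH and low conductivity, and record yields. Then we compare width distributions by batch, counting bundles separately, and onset and peak decomposition temperatures under nitrogen at one heating rate. X-ray diffraction can document the native form. We read any differences as properties of the nanofibres that each feedstock yields under this process.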